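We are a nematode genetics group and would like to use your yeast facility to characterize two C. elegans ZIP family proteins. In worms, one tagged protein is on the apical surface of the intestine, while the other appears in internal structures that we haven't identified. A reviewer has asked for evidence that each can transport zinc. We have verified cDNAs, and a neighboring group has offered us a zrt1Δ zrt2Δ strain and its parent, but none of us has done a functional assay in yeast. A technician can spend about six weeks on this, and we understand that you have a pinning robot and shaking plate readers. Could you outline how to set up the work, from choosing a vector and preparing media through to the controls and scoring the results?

I would test the apical protein by rescue of zrt1Δ zrt2Δ in low zinc. The internal protein could fail that test despite being active, so also obtain zrc1Δ cot1Δ, where zinc release into the cytosol should worsen growth.

Spend two weeks cloning both cDNAs, untagged and GFP-tagged, into a GAL1 vector such as pYES2, checking first that your strains are ura3 and grow on galactose. Include empty vector in mutants and parent, ZRT1 as a positive control, and a conserved transmembrane histidine mutant of each ZIP.

In week three, check localization and pilot the media. Use uracil dropout with 2% galactose, 1 mM EDTA and 20 mM citrate at pH 4.2, adding 10 to 1,000 µM zinc, about 10 µM iron and 25 µM manganese. Use plasticware, since glass leaches zinc. For sensitivity tests, omit the chelators and try 0 to 500 µM added zinc, extending to 3 mM for zrt1Δ zrt2Δ.

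Then run three independent transformants on three days. Pregrow in raffinose, wash, inoculate at OD600 0.05 and read with shaking at 30°C for 72 hours, filling edge wells with water. Score area under the curve against empty vector. Handmade dilution spots are easier than the robot at this scale.

If the internal protein slows zrt1Δ zrt2Δ on ordinary galactose, it may be releasing too much zinc into the cytosol. Try the cell-permeable chelator TPEN at 20 µM, or less if the vector control struggles. Better growth of the ZIP strain itself is consistent with transport.

Zinc-dependent effects lost in the histidine mutants support transport. Confirm uptake by ICP-MS, and use a ZRE-lacZ reporter, which falls as cytosolic zinc rises, if growth is inconclusive.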